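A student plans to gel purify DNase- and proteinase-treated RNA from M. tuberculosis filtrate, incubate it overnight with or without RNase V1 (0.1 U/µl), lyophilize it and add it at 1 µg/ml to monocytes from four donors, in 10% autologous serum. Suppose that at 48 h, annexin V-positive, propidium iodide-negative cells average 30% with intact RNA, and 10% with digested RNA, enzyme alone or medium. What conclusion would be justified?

The digested sample differs from the intact one in containing RNase V1 as well as cleaved RNA, and lyophilization won't remove the enzyme. If it suppressed apoptosis, the loss of activity could be misleading. However, enzyme alone gives the same 10% as medium, so it would have to abolish the entire 20-point induced rise while leaving spontaneous apoptosis untouched. That isn't strictly excluded, but it is unlikely for a nuclease added outside cells that are already bathed in serum ribonucleases.

Gel residues or mycobacterial lipids could also accompany the RNA. Both portions come from the same purification and undergo the same incubation and drying, though, so those contaminants should be present in both. Since digestion returns the signal fully to baseline, they contribute little on their own.

The student can reasonably conclude that RNA in this filtrate fraction induces early apoptosis in human monocytes, as measured by annexin V, raising it from 10% to 30% at 48 hours, and that the activity requires intact RNA. V1 cleaves paired or stacked regions, so the result fits a structured RNA, although it doesn't establish that a duplex is what the cells recognise, or that this happens during infection.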